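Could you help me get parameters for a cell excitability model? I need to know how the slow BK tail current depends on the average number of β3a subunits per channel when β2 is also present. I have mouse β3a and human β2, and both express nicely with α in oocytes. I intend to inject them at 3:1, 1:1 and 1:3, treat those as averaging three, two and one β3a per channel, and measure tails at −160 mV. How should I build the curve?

Move your series to a large β3a excess, using β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24 with β2:α near 1:1. Although β3a is potent alone and inactivates two to three times faster, β2 wins in competition by about fourfold or more. Your equal mix would resemble β2 and average at most about one β3a per channel, so your model would badly underestimate each subunit's contribution.

Next, calibrate the horizontal axis, using stocks made in parallel and one batch of oocytes. For injected amounts Q2 and Q3, the effective β2 fraction is p = sQ2/(sQ2 + Q3).

To obtain s, record the tails, then remove inactivation with timed trypsin pulses and normalize steady current to its fully digested value, f. Fit single-β controls to [1 − exp(−t/τ)]^n, checking that n is near four, and set a = exp(−t/τ2) and b = exp(−t/τ3). Fit all mixes jointly, freeing only s, to [1 − pa − (1 − p)b]^4 for mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation.

Take s from the model with better residuals across ratios, and plot normalized tails against 4(1 − p). This factor applies to your oocytes, so do not transfer it to native cells.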